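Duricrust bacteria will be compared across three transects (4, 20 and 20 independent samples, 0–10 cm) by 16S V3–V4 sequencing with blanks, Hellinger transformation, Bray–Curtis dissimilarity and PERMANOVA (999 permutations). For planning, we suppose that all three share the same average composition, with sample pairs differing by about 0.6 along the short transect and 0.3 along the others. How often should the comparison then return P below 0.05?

PERMANOVA compares between-group with within-group variation and obtains P by shuffling labels, which assumes that samples are exchangeable. Here they are not. Twice the pairwise dissimilarity means roughly four times the variance on the short transect, so its four-sample centroid wanders widely, while the pooled residual is set mostly by the 40 tighter samples. The expected pseudo-F is roughly 1.9, whereas shuffled data centre near 1.

P will therefore fall below 0.05 much more often than 5% of the time, despite identical average compositions. A rough expectation is tens of percent, and more than half if the communities vary along many independent axes. An exact rate requires simulation, and extra permutations will not lower it.

A significant result cannot be read on its own as a shift in average composition. We will report PERMDISP and an ordination alongside it, use a modified statistic that allows separate group dispersions, and bring the short transect towards 20 samples if possible. The comparison between the two equally scattered 20-sample transects can be read normally.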